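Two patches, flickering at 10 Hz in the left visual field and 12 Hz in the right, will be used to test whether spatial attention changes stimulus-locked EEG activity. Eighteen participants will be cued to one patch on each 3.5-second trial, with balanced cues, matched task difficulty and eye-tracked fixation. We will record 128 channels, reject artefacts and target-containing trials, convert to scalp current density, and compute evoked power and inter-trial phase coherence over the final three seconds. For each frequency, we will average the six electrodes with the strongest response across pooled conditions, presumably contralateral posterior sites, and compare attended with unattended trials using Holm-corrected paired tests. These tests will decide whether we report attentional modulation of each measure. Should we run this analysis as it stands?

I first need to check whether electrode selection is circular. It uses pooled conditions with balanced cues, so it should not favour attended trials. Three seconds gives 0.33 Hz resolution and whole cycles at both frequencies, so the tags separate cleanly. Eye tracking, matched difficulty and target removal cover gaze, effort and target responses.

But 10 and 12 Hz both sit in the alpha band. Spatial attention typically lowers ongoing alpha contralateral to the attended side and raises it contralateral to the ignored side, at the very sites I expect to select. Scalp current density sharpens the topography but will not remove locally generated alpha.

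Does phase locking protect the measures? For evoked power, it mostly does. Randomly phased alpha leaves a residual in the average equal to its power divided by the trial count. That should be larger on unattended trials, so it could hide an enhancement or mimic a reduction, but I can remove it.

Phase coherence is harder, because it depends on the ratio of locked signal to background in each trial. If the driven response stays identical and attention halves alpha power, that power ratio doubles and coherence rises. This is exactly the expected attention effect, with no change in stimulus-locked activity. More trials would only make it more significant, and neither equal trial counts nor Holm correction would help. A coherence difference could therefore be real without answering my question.

Even a perfectly clean measure only helps if I take it where attention acts, though, and so far I have shown only that the selection is not circular. It finds where the flicker response is largest, while my question concerns where that response changes. Those places coincide under simple amplification. They need not if attention alters the mix of active sources, and then six flat electrodes would lead me to report no modulation despite a real effect elsewhere.

How far apart the two can lie is an empirical matter that I could not settle by argument. In recordings with left and right flicker, power and coherence sometimes change over the hemisphere on the same side as the patch, opposite the response maximum. This is not universal and its cause is unsettled, so simply moving my six electrodes across would be another gamble.

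I would therefore change the deciding analysis to a cluster-based permutation test over all 128 channels, swapping condition labels within participants and correcting across both tags and both measures. I would view the attended, unattended and difference maps together to see whether the effect is displaced. To address alpha, I would check that any difference is confined to the tag frequency and is accompanied by a change in evoked power.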